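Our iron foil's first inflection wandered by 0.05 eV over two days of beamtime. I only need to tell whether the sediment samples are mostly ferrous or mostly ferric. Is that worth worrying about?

No, that is good stability for two days. Ferrous and ferric edges typically differ by about 2 to 4 eV, and their pre-edge centroids by about 1.4 eV. Even on the pre-edge scale, 0.05 eV amounts to only a few percentage points in ferric fraction, which won't affect a call of mostly one or the other.

Set the foil's first inflection to 7112.0 eV, or whichever value your standards used, and apply the shift from the simultaneous or nearest foil scan to each sample. Then compare the normalized spectra with ferrous and ferric standards resembling your sediment minerals. The choice of standards will matter more than the drift, so just describe anything near half and half as mixed.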